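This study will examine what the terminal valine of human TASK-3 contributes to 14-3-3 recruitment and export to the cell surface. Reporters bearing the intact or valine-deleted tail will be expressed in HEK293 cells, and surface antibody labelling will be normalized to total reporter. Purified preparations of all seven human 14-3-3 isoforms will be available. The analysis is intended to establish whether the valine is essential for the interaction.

Phosphopeptide affinity will be the primary outcome. Surface labelling cannot decide the question, because this deletion removes most surface expression while its phosphorylated tail still binds most isoforms at low micromolar concentrations. It also impairs phosphorylation, which will be a separate outcome.

1. Synthetic intact and deleted phosphopeptides will be titrated in parallel by fluorescence polarization, using 10 nM labelled peptide and 1 nM to 100 µM of each isoform. Unphosphorylated peptides will serve as negative controls.

2. Each curve will be fitted to a single-site binding model, and the loss of affinity will be expressed as Kd(deleted)/Kd(intact). Ratios from severalfold to roughly twentyfold are expected for all isoforms except sigma, whose binding becomes too weak to measure. Isoforms will be reported individually, and no Kd will be assigned to a flat curve.

3. A serine-to-alanine reporter will be added as the nonbinding control in cells. All three reporters will be resolved on one 75 µM Phostag gel, with and without phosphatase. The phosphorylated fraction will be calculated as the phosphatase-sensitive shifted signal divided by the total reporter signal. Much of the deleted reporter is expected to lack phosphate.

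4. Purified intact and deleted tails will be incubated with 20 nM PKA and 100 µM ATP for 10 minutes at room temperature. The reaction is kept short so that a slower substrate does not catch up. A reduction of about threefold is expected.

5. Surface labelling will be presented beside affinity and phosphorylation, and will not be converted into an estimate of either. The export defect will be described as the probable combined result of both changes.

The valine will be called essential for binding only where the intact phosphopeptide binds and the deleted one gives no measurable binding. For every other isoform, it will be reported as strengthening the interaction by the measured factor.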